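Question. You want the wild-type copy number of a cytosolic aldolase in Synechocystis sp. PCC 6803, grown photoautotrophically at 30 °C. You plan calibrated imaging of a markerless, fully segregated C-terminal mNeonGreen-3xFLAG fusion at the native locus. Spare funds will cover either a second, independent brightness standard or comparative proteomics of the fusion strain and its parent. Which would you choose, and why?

Model answer. The design treats an engineered protein as a proxy for the natural one. Keeping the promoter doesn't guarantee the same abundance, because an extension can affect synthesis or turnover. A better standard only improves the count of the proxy.

An underestimate is the main suspicion. In the related Synechococcus elongatus, this tag tends to halve protein levels despite scarless insertion, although the evidence is narrow and the mechanism unproven. If Synechocystis behaves similarly, two standards could agree perfectly on half the wild-type number.

Choose proteomics, since the twofold factor can't be assumed in another species. Grow about four replicates of each strain under matched conditions. Compare whole-cell lysates using aldolase peptides present in both, normalized to the bulk proteome. Then divide the imaging count by the tagged-to-parent ratio, which would double it if the ratio proved to be 0.5.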